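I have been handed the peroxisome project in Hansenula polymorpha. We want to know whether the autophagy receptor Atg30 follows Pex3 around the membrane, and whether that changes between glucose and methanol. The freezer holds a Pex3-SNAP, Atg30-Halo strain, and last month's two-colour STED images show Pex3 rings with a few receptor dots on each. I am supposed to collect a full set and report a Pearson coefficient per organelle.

Those few dots worry me. They place Atg30 at the membrane, but Halo labels only some molecules, and STED collects few photons from each spot. The profile could mostly record which molecules I happened to detect. That pulls r towards zero, so rising expression on methanol could pass for rising colocalisation.

I will rebuild the strain. Pex3 defines the contour, so it gets Halo, which tends to label more densely than SNAP, with silicon rhodamine and STED. Atg30 gets GFP, recorded confocally before the STED scan. This choice rests on signal quality rather than a measured bias, so I will pilot it on glucose, where expression is lowest. The old strain can confirm location.

After checking registration, I will trace each Pex3 ring, sample both channels along it and calculate r, with circularly shifted profiles as my chance baseline. I will match organelle sizes where possible and report GFP intensity alongside the coefficients. My answer will hold only at about 250 nm, and near-zero values from dim or tiny peroxisomes will not establish independence.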